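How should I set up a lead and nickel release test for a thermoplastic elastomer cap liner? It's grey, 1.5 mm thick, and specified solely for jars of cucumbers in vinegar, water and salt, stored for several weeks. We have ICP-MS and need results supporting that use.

Best answer: Whenever a test liquid substitutes for real contents, ask whether those contents could extract something it leaves behind. That takes a difference in solvent character. With elastomers meant for milk or spirits, for instance, acid can give a false pass, because 50% ethanol sometimes releases far more lead or nickel.

Your liner, though, meets only an acidic, aqueous food, which is just what the customary acid represents.

So use 3% acetic acid alone. Immerse replicate pieces in polypropylene tubes at 2 mL per cm², counting cut edges, for ten days at 40 °C. Carry blanks through, compare each element with its limit, and report the result as applying to acidic, aqueous foods.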